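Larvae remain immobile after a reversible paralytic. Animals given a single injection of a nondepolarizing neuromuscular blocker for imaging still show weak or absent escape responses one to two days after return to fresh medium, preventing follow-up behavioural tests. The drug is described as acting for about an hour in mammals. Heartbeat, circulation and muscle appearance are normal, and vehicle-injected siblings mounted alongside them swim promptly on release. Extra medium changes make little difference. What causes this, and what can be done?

The likeliest cause is slow drug clearance. Mammalian recovery times depend on redistribution and mature liver and kidney function, and these charged drugs barely cross larval skin, so rinsing achieves little and an injected dose may remain for days.

- Test a twofold dilution series, using the lowest dose that holds larvae still and confirming recovery before behavioural testing.
- Try atracurium or cisatracurium, which break down spontaneously, although more slowly at 28°C.
- For structural imaging, switch to 0.016% tricaine, which usually wears off within minutes. It suppresses neural activity, so use 1.5 to 2% low-melting agarose alone for functional imaging.

Improvement after neostigmine in a few spare larvae would support residual block, although deep block may not reverse. Clearance varies by compound, so if you need to confirm retention, measure the drug by mass spectrometry in pooled injected siblings at testing time. If recovery remains unreliable, test behaviour before imaging or use siblings.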